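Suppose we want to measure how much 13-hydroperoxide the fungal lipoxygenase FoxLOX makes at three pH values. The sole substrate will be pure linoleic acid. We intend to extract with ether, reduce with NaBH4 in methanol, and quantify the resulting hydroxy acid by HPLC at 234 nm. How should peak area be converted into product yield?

Start with what reaches the methanol. When FoxLOX acts on α-linolenic acid, its extracts show triene absorption and, after methanol handling, contain a 1:1 pair of 9-methoxy-16-hydroxy trienes. Those extracts call for a solvent comparison before storage. Here the substrate is linoleic acid, which gives mainly the hydroperoxide and no triene absorption. Methanol is suitable for that product and its alcohol.

The calculation therefore follows the ordinary chemistry.

1. Reduction turns each hydroperoxide molecule into one hydroxy acid molecule and retains the conjugated diene.
2. In the detector's linear range, peak area A equals kc, where c is concentration and k is the slope from 13-hydroxyoctadecadienoic acid standards injected at the same volume.
3. A final sample of volume V thus contains AV/k moles, with c in moles per liter and V in liters.
4. If the workup recovers a fraction r, the incubation produced AV/(kr) moles.

Dividing by the starting moles of substrate, n, gives the fractional yield, AV/(krn). Reduce in methanol as planned and apply this formula at each pH.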